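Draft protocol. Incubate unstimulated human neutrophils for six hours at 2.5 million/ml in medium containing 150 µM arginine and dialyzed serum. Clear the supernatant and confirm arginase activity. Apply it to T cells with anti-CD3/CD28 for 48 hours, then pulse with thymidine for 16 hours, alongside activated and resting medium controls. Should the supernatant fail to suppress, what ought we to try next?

Comments. Poor T cell activation is the obvious concern, but your two controls will reveal that.

The weakness is a short incubation for an effect that depends on gradual consumption. Where cells also release something fast and opposite, adding more cells may just strengthen the wrong effect.

Neutrophils supply such a T cell stimulant within minutes, long before their arginase has depleted arginine. Expect enhancement at six hours, which you could mistake for a failed preparation.

Lengthen the conditioning first. Harvests within 24 hours can boost proliferation despite abundant arginase, and suppression takes over at around 48 to 72 hours.

1. Keep the density, and collect at 6, 24, 48 and 72 hours.
2. Prepare each with and without 1 mM nor-NOHA from the outset, with inhibitor-only and arginine-free controls.
3. Measure arginine at each harvest.
4. Adopt the earliest harvest that gives clear suppression which the inhibitor prevents.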